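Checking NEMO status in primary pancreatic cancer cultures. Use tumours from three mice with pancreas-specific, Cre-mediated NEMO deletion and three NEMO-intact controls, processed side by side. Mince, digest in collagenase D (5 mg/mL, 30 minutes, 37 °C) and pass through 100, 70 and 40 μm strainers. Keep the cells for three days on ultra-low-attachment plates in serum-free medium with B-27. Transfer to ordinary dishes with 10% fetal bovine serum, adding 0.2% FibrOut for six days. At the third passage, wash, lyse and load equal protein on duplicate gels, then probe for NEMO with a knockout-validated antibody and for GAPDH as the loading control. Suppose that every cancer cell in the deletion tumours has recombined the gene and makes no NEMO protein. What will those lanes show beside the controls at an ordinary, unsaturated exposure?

If the cancer cells make no NEMO, any real band has to come from other cells. Fibroblasts and immune cells escape pancreatic epithelial Cre and keep the gene, so I need to ask how many reach the lysate. These tumours are rich in stroma, and strainers won't remove single stromal cells. However, three days without attachment or serum disfavour fibroblasts, FibrOut suppresses the survivors, and medium changes and passaging remove lymphocytes and dilute macrophages, which barely expand. Meanwhile, the cancer cells keep dividing.

Could fibroblasts rebound in serum once the FibrOut is gone? Some might, but assuming similar NEMO content per unit of protein, they would need to supply roughly a fifth or more of the lysate to give a substantial band. That would usually be visible as spindle-cell patches in the dish. After this selection I would guess at a few percent or less, which gives a trace at most. The knockout-validated antibody also makes a misleading cross-reacting band unlikely.

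I expect a clear NEMO band at about 48 kDa in the three controls and an absent or barely detectable band in the three deletion lanes, with comparable GAPDH at about 36 kDa throughout. A trace on a long exposure would be compatible with residual stroma and would not overturn the deletion.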